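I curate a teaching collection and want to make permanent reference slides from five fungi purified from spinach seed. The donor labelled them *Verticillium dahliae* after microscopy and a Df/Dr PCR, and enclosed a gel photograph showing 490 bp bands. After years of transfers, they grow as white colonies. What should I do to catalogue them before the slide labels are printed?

Hold the printing until each culture has a sequence. The donor's evidence also fits *Gibellulopsis nigrescens*, which resembles *V. dahliae* under the microscope and can yield an identical-looking band. Some other *Verticillium* species can also react. Resting structures would help, but your white colonies may have stopped making them.

Amplify and sequence ITS using ITS1/ITS4, repurifying any culture that gives mixed traces. Make an alignment with trusted references covering the ten *Verticillium* species plus *G. nigrescens*, cut it to a common length, and infer a bootstrapped tree rooted on *Gibellulopsis*. Copying the first database hit risks inheriting somebody else's labelling error. Use elongation factor 1-alpha for any unresolved culture.

Next, run A1f/A1r beside known *V. longisporum* DNA, since that hybrid can share the ITS type of *V. dahliae*. Print the donor's name only for cultures that fall among the *V. dahliae* references and lack the control's 310 bp band. File the traces with each accession, and catalogue anything unsequenced as presumptive, noting that *G. nigrescens* remains possible.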